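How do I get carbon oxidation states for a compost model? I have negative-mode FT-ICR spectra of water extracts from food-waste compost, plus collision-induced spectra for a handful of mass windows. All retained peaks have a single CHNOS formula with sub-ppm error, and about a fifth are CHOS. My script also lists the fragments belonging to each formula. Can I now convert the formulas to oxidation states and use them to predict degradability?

Audit the formulas first, because every oxidation state inherits their atom counts. A unique hit means only that nothing else fitted among five elements. Ions containing P, Cl or F may lie within the same peak width, particularly under CHOS assignments. Your fragment lists offer little reassurance if the script keeps only subformulas, since they then agree by construction.

Return to the unfiltered peak lists and recalibrate with the CO₂ and H₂O losses. For each window, compute all measured precursor-minus-product differences between singly charged ions. Search them against a broad collection of negative-mode reference losses, with phosphorus and halogen losses included. Begin at ±0.2 mDa and tune that using standards.

Pay most attention to matches that the assigned formula cannot supply, such as H₃PO₄ from a supposed CHOS ion. If these recur beyond what decoy losses produce, label the peak as possibly mixed, reassign it with the extra elements and seek isotopologue or higher-resolution support.

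Then run your model with and without the flagged peaks. The share of signal typically affected is unknown, and peaks that fragmented poorly or were never isolated remain untested.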